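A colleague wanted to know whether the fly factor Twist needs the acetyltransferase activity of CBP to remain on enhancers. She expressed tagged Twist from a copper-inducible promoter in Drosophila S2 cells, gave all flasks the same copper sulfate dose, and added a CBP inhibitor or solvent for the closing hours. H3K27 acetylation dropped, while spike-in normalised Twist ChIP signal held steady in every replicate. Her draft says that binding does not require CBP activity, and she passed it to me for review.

Most people would begin as she did, by keeping the inducer constant and assuming that this keeps the protein constant. But a drug aimed at transcription can alter the transgene's output too, and even brief loss of CBP/p300 can push a doxycycline-inducible protein upwards. That evidence comes from a single mammalian line, and the masking of lost binding is an inference. Whether her copper system shifts at all has to be measured.

It matters because unsaturated ChIP signal roughly follows abundance multiplied by binding per molecule. Half as much Twist again would cancel a one-third drop in binding. Her spike-in, replicates and acetylation control would all look just as they do now. I recommended the following work, of which the first two steps matter most.

1. Reproduce the exact copper and inhibitor timing, and measure nuclear tagged Twist in each arm by quantitative immunoblot. If levels agree, the doses can stay.
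2. If they disagree, run a copper series with inhibitor present and select the dose that reproduces the solvent arm's Twist level, ideally close to a natural level. Rescaling the existing signal by the blot is no substitute, since binding may be cooperative or saturable.
3. Carry out ChIP at the selected doses, reserving cells from that batch to confirm equal Twist and reduced acetylation.
4. Compare signal at sites that carried abundant CBP before induction, then separately at sites with little. Avoid relying on peak counts, because a poorly targeted protein can scatter over more sites.
5. Seek support from a mutant unable to interact with CBP, if one is available. Give that line its own titration, as it may need a very different dose.

Should occupancy persist at matched levels, she can call CBP activity largely dispensable for maintaining it during the treatment. For now, her draft should say only that signal was unchanged at equal copper doses.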